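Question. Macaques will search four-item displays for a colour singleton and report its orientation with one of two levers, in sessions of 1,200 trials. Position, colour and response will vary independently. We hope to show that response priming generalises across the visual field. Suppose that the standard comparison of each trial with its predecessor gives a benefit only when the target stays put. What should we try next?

Model answer. The negative result would come from a single slice of a long history. Behaviour can reflect many earlier events, and failure of the newest to generalise says little about the others.

In human pop-out search, limited evidence indicates that response priming can be strictly local one trial back, yet reach other positions from two or more trials back. Nobody knows why, so in macaques this is only a suspicion. If it holds, stopping now would mean abandoning a correct hypothesis.

We should therefore examine older lags in the same sessions. Code eight lags from the unfiltered sequence, and regress reaction time on response match, position category, their interaction and colour match at all lags together. Choose an older window beforehand, such as lags two to five. Delayed transfer should appear as a different-position benefit there that exceeds the one at lag one. Finally, fit each animal with three spatial rules, in which past responses count everywhere equally, only at their own position, or less with increasing distance. Compare AIC, and check the predictions on held-out blocks.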